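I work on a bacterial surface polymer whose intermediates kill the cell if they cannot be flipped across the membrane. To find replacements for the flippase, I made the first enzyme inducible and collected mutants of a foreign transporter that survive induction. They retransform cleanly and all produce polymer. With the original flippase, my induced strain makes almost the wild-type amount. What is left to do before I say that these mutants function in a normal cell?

The customary move is to check a couple of mutants and let the matching yields speak for the rest, but that mistakes a difference in output for a difference in difficulty. Your yields describe cells with a good flippase. A newly acquired activity is often weak, and may suffice under induction while falling short under native regulation. Most of your set could be in that position, although there is too little evidence to predict a fraction.

Test them all in cells whose first enzyme has its natural promoter. Give those cells an inducible backup of the original flippase, and leave it on while you put each mutant at the flippase locus, with the existing promoter and ribosome-binding site. That way you will not enrich for suppressors.

Next, titer each strain with the backup on and off, beside the original flippase and the unmutated transporter. Look for mutants that retain colony number and size when it is off. Finally, delete their backup, which may leak, and verify polymer synthesis. Make your claim for those alone.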